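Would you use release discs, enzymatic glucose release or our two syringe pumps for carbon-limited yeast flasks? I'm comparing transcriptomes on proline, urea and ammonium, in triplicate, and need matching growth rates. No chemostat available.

I'd use release discs, since all nine flasks can run together, but don't assume equal discs give equal feeds. In standard silicone feed plates, ammonium above about 20 mM roughly halves measurable glucose delivery, while urea doesn't. Discs may do the same, depending on formulation, making a growth rate difference look like a nitrogen response.

Under glucose limitation, growth rate equals feed rate times yield divided by biomass, so it falls over time and you must match it at harvest. Aim for about 0.05 per hour, checking that this is well below your strain's maximum on proline. At a yield of 0.5 g/g, a release of 2 mg/h gives that rate at 20 mg dry biomass. Try 25 mL in 250 mL flasks, with equal nitrogen (40 mM ammonium or proline, or 20 mM filter-sterilised urea) and 100 mM MES at pH 6.

Preadapt cells to each source and run a pilot, remembering that proline can also supply carbon. Measure cell-free release and growth in each complete medium, then adjust disc number or inoculum. The ammonium flasks may need twice as many discs. Harvest at matched growth rates with glucose near zero, filtering and freezing within a minute or so, since cells begin starving once separated from the discs.

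The alternatives suit different circumstances:

- Pumps are better if multi-syringe racks give you nine lines, especially with programmable exponential feeding. Otherwise, you face five runs and batch effects.
- Enzymatic release helps if discs adjust too coarsely, but activity shifts with pH, which drifts differently on these nitrogen sources.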